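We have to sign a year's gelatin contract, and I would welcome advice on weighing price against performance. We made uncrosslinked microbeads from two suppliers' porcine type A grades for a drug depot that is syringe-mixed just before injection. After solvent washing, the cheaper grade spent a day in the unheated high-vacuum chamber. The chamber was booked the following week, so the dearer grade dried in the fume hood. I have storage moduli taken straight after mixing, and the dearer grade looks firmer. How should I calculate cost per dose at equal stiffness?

You cannot price the grades from these readings, because supplier and drying route changed together. Beads dried under high vacuum take up water more slowly, with or without heating. Only hydrated surfaces adhere under shear, so a brief mix leaves such beads softer. You could end up paying a premium for a difference made in your own laboratory.

Start with the powder you have. For each grade, prepare three samples for immediate mixing and three that sit in water for 60 minutes beforehand. Use 400 mg of beads and 1.6 mL of water, and give each sample 100 cycles between syringes at one cycle per second and 25 °C. Read the storage modulus at once on parallel plates at 25 °C, 1 Hz and 0.5% strain. If the wait narrows the gap, slow hydration was penalising the cheaper grade.

Next, and most importantly, remake both powders with identical drying. Leave thin layers in a ventilated space for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. Once their weights are steady, cap them and keep them out of the chamber. Check that each absorbs a 20 µL water droplet in roughly one second, since a fully dry powder can still wet badly.

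Then repeat the immediate mixing and measurement. Match the bead diameters, because beads two to three times wider can give a gel several times softer. Expel air consistently, because as much air as water can stiffen the gel about tenfold.

Finally, find how much of each air-dried powder meets your stiffness target at the dose volume, and multiply that mass by its cost per gram of finished beads.

The drying effect has been established for just one gelatin, so a real supplier difference may remain, and the matched batches will reveal it. Use up any chamber-dried leftovers with the hour's soak as standard.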